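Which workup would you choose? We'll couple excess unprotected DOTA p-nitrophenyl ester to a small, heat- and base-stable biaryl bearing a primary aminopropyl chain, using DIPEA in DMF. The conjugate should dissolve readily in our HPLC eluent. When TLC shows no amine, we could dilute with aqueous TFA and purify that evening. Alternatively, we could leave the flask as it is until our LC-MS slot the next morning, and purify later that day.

Precipitation on the column would be many people's first concern, but your conjugate's solubility should take care of that.

The more important difference is that the first route commits you after a test that sees only what has been used up. Such a test can't tell finished product from product with something extra attached. If the extra piece is removable, the best time to discover it is while the mixture can still be treated as a whole.

When this reagent is coupled to secondary amines, part of the conjugate can carry one, two or three surplus p-nitrophenyl groups on the DOTA. They are presumably esters, although their source hasn't been established. Your amine is primary, so I can only suspect the same outcome, but the reagent and chelator are identical. An evening purification would send any such material to waste, and the acid should also slow its conversion into product.

Take the second route. In the morning, extract the ions for amine + 386.18, and for that mass plus one, two and three increments of 121.02. If the heavier members are absent, go to the column. If they are present, use the treatment that turns the secondary-amine adducts into product, which is stirring the basic mixture at 70 °C for 3 hours. Try a small portion first, looking for loss of the adducts and a larger product peak. If you see both, heat the rest before adding any TFA.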